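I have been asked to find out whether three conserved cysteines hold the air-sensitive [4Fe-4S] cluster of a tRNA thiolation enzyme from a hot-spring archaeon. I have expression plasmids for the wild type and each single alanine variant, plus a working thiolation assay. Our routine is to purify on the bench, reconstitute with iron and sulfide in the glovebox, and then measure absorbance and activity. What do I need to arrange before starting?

I need spectra before reconstitution too. Excess iron and sulfide can probably refill a weakened site, so a true ligand variant might look normal and keep about two-thirds of its activity. I would then wrongly dismiss that cysteine. I'll match air exposure, scan straight after purification, and divide each variant's A410/A280 by the wild type's, repeating this after identical reconstitution and desalting. I'll also build all three doubles and the triple, check folding, and look for progressive loss. Tolerance varies between enzymes, so the triple is my candidate negative control.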